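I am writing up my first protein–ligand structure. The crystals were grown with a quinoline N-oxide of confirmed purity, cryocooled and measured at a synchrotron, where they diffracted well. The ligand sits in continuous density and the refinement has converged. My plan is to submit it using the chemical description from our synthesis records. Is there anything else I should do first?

Submitting now could put the oxygen on the wrong atom. Even with pure starting material, it can migrate from nitrogen to carbon, seemingly during exposure, while the ligand density stays continuous. The evidence is slim, so check your own crystal. Make a simulated-annealing omit map, leaving out the ligand and adjacent waters. Verify the ring orientation, then search for oxygen at the neighboring carbons as well as at nitrogen. Submit the species you observe, with its own chemical definition, and report what you added. Should the map be indecisive, submit the N-oxide with that caveat.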